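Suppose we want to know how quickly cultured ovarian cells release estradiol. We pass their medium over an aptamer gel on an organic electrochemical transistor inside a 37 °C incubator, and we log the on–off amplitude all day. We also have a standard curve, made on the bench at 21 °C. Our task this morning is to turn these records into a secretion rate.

Most people would apply the bench curve, but that could make secretion look like uptake. Warming can silence or reverse an aptamer's signal while binding continues, apparently by altering how it refolds. Even neutral steroids can signal in dilute, salty gels, evidently through capacitance. So titrate replicate gels and nonspecific DNA controls at 21, 25, 35 and 37 °C. Subtract each temperature's own stable blank and keep the sign. Not every aptamer reverses, so let these curves decide. Calculate your rate from the 37 °C curve, and change aptamers if it is flat.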